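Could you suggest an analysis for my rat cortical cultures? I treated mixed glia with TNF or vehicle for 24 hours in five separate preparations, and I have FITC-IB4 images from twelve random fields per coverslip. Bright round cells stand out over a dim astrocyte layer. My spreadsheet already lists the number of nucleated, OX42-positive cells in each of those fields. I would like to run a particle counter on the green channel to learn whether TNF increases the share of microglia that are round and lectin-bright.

Your particle count suits this question. IB4 causes trouble when it supplies the total in a mixed culture, because ramified cells can fade into the astrocytes. Your totals come from OX42, which recognizes CD11b on both forms, and you are asking the lectin to find only the cells that it shows well.

Proceed as you intended. Hide the treatment labels and mark the round, bright cells by hand in a few images from each group, judging brightness against nearby astrocytes. Tune the counter's intensity and size limits to match your marks, then run the whole set without changing them. Keep the particles that coincide with a nucleated, OX42-positive cell.

For each coverslip, add up those particles and divide by the summed OX42 count from the same fields. Compare TNF with vehicle in sister cultures stained together, treating the five preparations as your replicates. Present total density next to the fraction. If you want to describe a rise as activation, support it with a marker such as MHC II or IL-6.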